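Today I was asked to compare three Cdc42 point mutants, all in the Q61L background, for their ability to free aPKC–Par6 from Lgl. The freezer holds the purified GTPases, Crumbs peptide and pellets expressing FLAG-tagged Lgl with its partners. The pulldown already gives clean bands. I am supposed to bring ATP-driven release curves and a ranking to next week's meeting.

My washed complexes will probably have empty nucleotide pockets. ATP would then release most kinase within minutes, hiding any differences in how the mutants hasten ADP departure. So I will first rebuild the stalled state with 10 µM ADP and 10 mM MgCl2. At 16 °C, I will add GTPγS, Cdc42 and peptide, immediately supply 100 µM ATP, and compare initial rates over a 15-minute course. The mechanism is inferred and such rankings are untested, so I must first see loading suppress ATP-only release and the parental Cdc42 with peptide rescue it.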